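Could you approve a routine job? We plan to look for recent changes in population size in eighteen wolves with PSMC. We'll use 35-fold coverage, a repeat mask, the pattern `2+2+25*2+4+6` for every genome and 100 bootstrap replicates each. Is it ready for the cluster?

Most people would ask about undercalled heterozygotes, but your depth is ample. My attention goes to the single model structure that every sample must accept untested. Where such a structure suits the data badly, the fitted values make up the difference. NMR analysts who give each phase of a fat just one decay curve can detect nonexistent crystals, probably for this reason.

Your structure is the split first interval, and your nonexistent crystal would be a brief surge in wolves. Although splitting is the usual cure for that artifact, it also produces it in some genomes, probably because fewer events inform each size. Bootstraps would inherit the same intervals.

Before submitting, add the unsplit `4+25*2+4+6` and the finer `1+1+1+1+25*2+4+6`, with everything else equal. The unsplit run is essential, since both split runs could agree on a false peak. Pick whichever pattern minimizes extreme single-interval spikes in each wolf, record it, and bootstrap that genome with it.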